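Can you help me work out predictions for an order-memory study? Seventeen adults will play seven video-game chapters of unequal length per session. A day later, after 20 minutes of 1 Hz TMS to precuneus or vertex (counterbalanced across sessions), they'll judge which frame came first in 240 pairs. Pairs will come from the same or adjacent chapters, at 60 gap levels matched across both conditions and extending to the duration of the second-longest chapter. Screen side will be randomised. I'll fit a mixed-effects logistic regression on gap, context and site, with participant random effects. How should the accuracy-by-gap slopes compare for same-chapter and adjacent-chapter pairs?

Within a chapter, order judgements depend largely on distinguishing two positions in a continuous episode. Frames seconds apart should be difficult, and accuracy should rise as the gap grows. Across adjacent chapters, recognising each frame's chapter and knowing the chapter order can settle the question at any gap, which should reduce dependence on elapsed time.

Suppose that the fitted interaction proved misleading despite matched gaps, randomised sides and counterbalanced stimulation. The step those controls cannot see is pair selection. The longest same-chapter gaps must come from the two longest chapters, with frames near their beginnings and ends. Memorable openings, endings or particular chapters could then steepen the same-chapter slope. To create the whole difference, however, that advantage would need to be large and affect much of the gap range. The restriction is severe only at the top levels, and a longer chapter does not give more exposure to each frame. With gap modelled logarithmically, those levels also have limited leverage. This is more likely to adjust the slope than to determine the comparison.

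Selection also forces short adjacent-chapter pairs to straddle one of only six boundaries. If participants could not tell the chapters apart there, these pairs would be difficult too, and the slopes would converge. After playing distinct chapters in sequence, they will probably retain enough context to benefit, although a few boundaries will carry much of that estimate.

The likeliest result is a steeper positive slope for same-chapter pairs and a flatter one for adjacent-chapter pairs, with the adjacent-chapter advantage greatest at short gaps and narrowing at long ones. This should appear as a gap-by-context interaction, most cleanly under vertex stimulation. Adding chapter effects and refitting without gaps that only the longest chapters can supply would check how much selection contributes to its size.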